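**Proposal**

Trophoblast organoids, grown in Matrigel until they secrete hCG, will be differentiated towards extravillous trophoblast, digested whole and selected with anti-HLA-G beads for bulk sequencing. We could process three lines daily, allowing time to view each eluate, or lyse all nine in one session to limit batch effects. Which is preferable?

**Review**

One marker is being asked to define a population in a new mixture, where other cell types may share it and contribute their own traits. Even the "neuronal" synapsin promoter can label hair cells in gerbil ears, possibly owing to high vector dose.

Your hCG secretion points to syncytiotrophoblast. From digested first-trimester villi, its weakly HLA-G-positive fragments are bound or trapped during selection, even after straining and Percoll. I suspect that organoids could do likewise, exaggerating hormone expression in your profiles.

Choose three lines daily. Check about 600 objects per eluate with Hoechst for large multinucleated bodies. If any appear, measure both populations, collect the smaller mononucleated cells by micropipette, and recount before lysis.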